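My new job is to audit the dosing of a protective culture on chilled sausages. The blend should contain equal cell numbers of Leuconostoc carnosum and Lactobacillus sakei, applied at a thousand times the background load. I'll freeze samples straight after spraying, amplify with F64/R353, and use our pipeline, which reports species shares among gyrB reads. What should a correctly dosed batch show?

People will ask whether one strain outgrows the other, but immediate freezing leaves no time for that.

I'm less comfortable about judging a whole mixture from the portion that survives a sorting step. If its ingredients pass through at different rates, I'll partly be measuring the sorting. I remember this from lipid work, where washing fat away with hexane also carries off some ceramide but spares phospholipids, altering their apparent balance.

My hexane layer is whatever the pipeline rejects, and that includes parE, the paralogue these primers co-amplify. It represents 60–90% of Leuconostoc reads but only about 30% for L. sakei. From 100 reads of each, I'd keep 10–40 and 70 respectively. Even with equal extraction and amplification, a perfect blend would read roughly 12–36% Leuconostoc, and I might accuse the supplier of short measure.

So I'll count both genes. I'll collect gyrB and parE references from several genomes of each species and assign against them together. Each share will be that species' gyrB plus parE reads over the total for both genes, with no halving. That should move a correct batch towards equal shares, although Leuconostoc can still read low. I'll run a known equal mixture alongside, and confirm any apparent shortfall by species-specific qPCR before failing a batch.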